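Can an untreated patch of skin be a bad control? Shine ultraviolet light repeatedly on one face of a mouse ear, and deep pigment rises there while falling, for unknown reasons, on the shaded face. Comparing faces overstates the gain.

Similarly, prolonged treatment with some inhibitors of the enzyme AKT reduces its total amount, also without known explanation. Expressing its phosphorylated form against that total exaggerates the rise. Each supposed constant has responded.

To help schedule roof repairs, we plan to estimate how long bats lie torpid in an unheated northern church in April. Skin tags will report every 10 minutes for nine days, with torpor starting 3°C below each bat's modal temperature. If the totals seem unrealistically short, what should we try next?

Our baseline is also exposed to the process under study, and a falling baseline makes other values look higher.

| Case | Sinking reference | Illusion |
|---|---|---|
| Ear | Shaded face | Extra pigment |
| Blot | Total AKT | Extra phosphorylation |
| Church | Modal temperature | Extra time warm |

We would underestimate how long the bats are too sluggish to escape.

Don't substitute the pre-emergence reading. At cool sites, skin can remain cold for days and even at departure, so that anchor also conceals torpor. Try each bat's 80th percentile over all nine days, minus 3°C. This rule is unvalidated, so check that each percentile sits among warm readings. Treat cutoffs in the twenties as failures, and those bats' durations as lower bounds.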